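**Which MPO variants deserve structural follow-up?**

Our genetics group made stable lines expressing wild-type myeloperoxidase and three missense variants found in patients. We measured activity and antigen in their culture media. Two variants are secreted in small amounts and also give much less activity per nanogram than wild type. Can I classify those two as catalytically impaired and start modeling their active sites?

**Accepted answer:** Hold off, because a normal enzyme could give those numbers. Once secreted, MPO is irreversibly damaged by hydrogen peroxide from cells and light-exposed medium, yet remains detectable as antigen. Separate lines suffer unequal damage, and weak secretors probably suffer most. Normalizing to wild type won't cancel that.

Base the classification on newly conditioned medium containing catalase from the outset. Keep the cultures shaded in complete medium and refeed every 24 hours. Test a dose series around 0.5 µM, which is tolerated but not a proven optimum, and select a concentration on the plateau for all four lines. Include matched flasks without catalase and an untransfected flask with it.

Spike harvests with 50 nM catalase and 1 mM PMSF, then centrifuge and freeze at −80°C. Immunocapture the MPO and rinse away catalase, which would otherwise suppress TMB development. With a parallel ELISA and a shared purified standard, compute 100 × active MPO / total MPO.

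Wild type should approach the standard. Model variants that stay low under saturating protection. A deficit that vanishes points to peroxide exposure.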